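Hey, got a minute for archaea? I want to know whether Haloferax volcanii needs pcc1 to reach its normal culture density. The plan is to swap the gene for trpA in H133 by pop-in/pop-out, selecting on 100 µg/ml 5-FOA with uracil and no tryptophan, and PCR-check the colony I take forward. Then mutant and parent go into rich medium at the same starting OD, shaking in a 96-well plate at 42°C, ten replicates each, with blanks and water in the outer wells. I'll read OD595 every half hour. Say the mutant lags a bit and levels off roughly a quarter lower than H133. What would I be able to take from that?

The two strains differ in more than pcc1, because the mutant has regained trpA while H133 remains a tryptophan auxotroph. That difference does not automatically cancel, but its direction matters. Rich medium supplies tryptophan, and any shortage would hold back the parent, shrinking the observed gap. The burden of expressing one biosynthetic gene is very unlikely to cost a quarter of the yield. The other auxotrophies are shared, although H133 needs thymidine added even to rich medium, and its leucine and thymidine requirements must also be met on the selection plates.

Construction could also introduce a secondary mutation or disturb neighbouring genes, and ten wells from one colony would all inherit the problem. A chance mutation large enough to cut yield by a quarter is uncommon over so few steps, and 5-FOA selects here for loss of the plasmid's pyrE2, with no need for a new mutation. An effect of the cassette on its neighbours is more credible in a compact genome, but it would have to change their expression enough to limit growth. Losing a subunit of KEOPS, which makes a tRNA modification needed for accurate translation, is the more direct explanation.

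Finally, evaporation and path length should affect both strains similarly on one plate, whereas altered cell size or shape would change scattering in only one. That could shift the conversion from OD to cell number, so the result is best stated as optical density.

The reasonable reading is that pcc1 is dispensable for viability under these conditions but is needed to reach normal culture density, with its loss causing a modest lag and a roughly 25% lower final OD. This assumes that the PCR shows no remaining wild-type copies, since Haloferax is polyploid. Restoring the plateau with pcc1 on a plasmid, compared with empty vector, would make the attribution firm.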